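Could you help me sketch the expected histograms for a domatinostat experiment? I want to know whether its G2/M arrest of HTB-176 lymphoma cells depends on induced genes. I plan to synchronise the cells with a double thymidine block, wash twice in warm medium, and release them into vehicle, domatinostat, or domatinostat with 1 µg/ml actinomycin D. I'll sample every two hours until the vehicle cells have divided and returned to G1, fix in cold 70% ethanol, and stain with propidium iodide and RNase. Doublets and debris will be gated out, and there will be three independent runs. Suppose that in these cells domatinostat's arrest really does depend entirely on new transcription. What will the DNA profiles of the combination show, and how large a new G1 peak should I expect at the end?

The tempting prediction is that actinomycin D prevents induction of the arrest genes, so the combination divides like the vehicle. That requires cells to travel from the G1/S boundary through mitosis with almost no transcription.

At 1 µg/ml, actinomycin D broadly suppresses RNA synthesis, including the S and G2 accumulation of transcripts for cyclin B, PLK1 and other mitotic proteins. It also intercalates into DNA and interferes with topoisomerases, which can slow replication and activate damage checkpoints. Mitotic exit itself needs little new transcription, so cells already in late G2 might divide. These cells, however, meet the inhibitor roughly eight to twelve hours before mitosis, and few should get that far.

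The vehicle histogram should move from near 2N through S to 4N, then regain a large 2N peak at roughly 10 to 16 hours. Domatinostat alone should accumulate at 4N. The combination should drift more slowly into S and stall between 2N and 4N or at 4N, with growing sub-G1 material. Any persistent 2N peak would mostly be cells that never left the block.

Expect essentially no new G1 peak, at most a few percent as a rough estimate, even though domatinostat's arrest is assumed to depend entirely on transcription. Failure to divide would therefore not show transcription independence. An actinomycin-only arm should reveal the same failure. A better design adds the drugs in late G2, at a time when actinomycin-only cells demonstrably still divide, and includes phospho-histone H3 staining to distinguish G2 from mitosis. Domatinostat alone must also still arrest cells on that schedule.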